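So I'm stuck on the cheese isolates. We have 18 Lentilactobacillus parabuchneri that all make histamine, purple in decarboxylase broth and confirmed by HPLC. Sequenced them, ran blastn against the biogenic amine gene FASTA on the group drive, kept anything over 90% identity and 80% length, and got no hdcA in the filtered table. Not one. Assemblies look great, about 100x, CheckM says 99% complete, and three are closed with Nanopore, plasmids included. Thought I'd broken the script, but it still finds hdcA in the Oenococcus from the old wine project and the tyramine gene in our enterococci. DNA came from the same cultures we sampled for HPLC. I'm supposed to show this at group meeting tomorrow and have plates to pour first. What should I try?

Your 90% identity filter is probably discarding it. The hdcA gene varies considerably among lactic acid bacteria, and the group FASTA may only contain a distant version, which would explain why Oenococcus works.

1. Before pouring plates, look at the unfiltered BLAST output for long hits below 90%.
2. Download an L. parabuchneri HdcA protein from NCBI and run tblastn against a closed genome, with an E-value of 1e-10 and no identity filter. Then run all 18.
3. Check that hdcP, hdcB and hisS lie alongside the hit, which supports it being the real cluster.

If that finds nothing, map the raw reads to a published L. parabuchneri cluster. For tomorrow, report histamine production as confirmed by HPLC and, if still unresolved, the gene search as in progress.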